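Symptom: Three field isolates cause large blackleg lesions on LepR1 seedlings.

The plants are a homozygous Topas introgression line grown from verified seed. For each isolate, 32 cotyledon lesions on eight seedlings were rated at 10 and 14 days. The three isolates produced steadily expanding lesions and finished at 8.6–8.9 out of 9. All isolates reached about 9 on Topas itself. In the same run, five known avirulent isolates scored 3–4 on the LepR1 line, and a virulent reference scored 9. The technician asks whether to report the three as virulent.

Action: Report all three as virulent on LepR1.

High scores are doubtful when the gene sits in a weak or unvalidated background, as with some Westar-derived lines. There, certain avirulent isolates can reach 7 or 8 while another behaves perfectly as a control, and a retest in a strong background is required. Here the gene is already in Topas, and the line has clearly restricted five different avirulent isolates. The ordinary reading holds.

Complete the routine sign-off from the existing records.

1. Confirm the material. The line is homozygous, carries the single gene in a background that expresses it well, and comes from verified stock. A mislabeled seed lot is not a plausible explanation.

2. Confirm infection. Every isolate must score above about 8 on the parent without the gene by day 14. All did, so no inoculation needs repeating.

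3. Take the cutoffs from the controls. The avirulent references lie within the expected band of roughly 2–5, and the virulent reference is above 8. The groups are widely separated, and the three field isolates fall in the upper one.

4. Review both scoring dates. Weak expression tends to show as lesions that are held back and then collapse, or as resistant and susceptible lesions side by side. These lesions grew steadily, and means so close to 9 leave little room for resistant ones. The number of lesions and seedlings is adequate.

5. Compare the differential with its parent. Disease is essentially the same with and without LepR1, which meets the criterion for virulence. Testing in a second background is unnecessary.

In the report, name the host line and give the control scores beside the three calls. State that the result describes these isolates on cotyledons. How common such isolates are, and how LepR1 cultivars will perform in local crops, are matters for survey and field data.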